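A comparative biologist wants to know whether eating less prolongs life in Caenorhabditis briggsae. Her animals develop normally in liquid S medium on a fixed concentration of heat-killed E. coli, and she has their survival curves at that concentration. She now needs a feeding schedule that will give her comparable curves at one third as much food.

The natural choice is to dilute from hatching. However, if ration R supplies larvae whose minimum is T, dilution by D permits maturation only when D ≤ R/T. Normal growth proves only that R/T ≥ 1, whereas she needs at least 3. In C. elegans, heating can shrink this ratio from several tens to below two, so halving causes dauer arrest. That estimate is tentative and may not transfer between species. She should therefore rear on R, wash the young adults and then dilute, unless a pilot shows nearly all larvae maturing on R/3.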